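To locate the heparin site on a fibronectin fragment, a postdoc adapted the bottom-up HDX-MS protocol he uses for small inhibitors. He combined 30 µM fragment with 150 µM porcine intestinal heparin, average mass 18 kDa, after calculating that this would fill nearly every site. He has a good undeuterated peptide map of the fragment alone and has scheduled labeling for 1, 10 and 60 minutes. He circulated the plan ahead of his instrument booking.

The most important correction is to invert the ratio. He has five chains per protein and should begin with five proteins per chain.

His calculation treats heparin like an inhibitor with one partner. Chains this long bind several proteins through promiscuous charge contacts and may encourage aggregation. At equimolar heparin or above, he risks protection everywhere, poor spectra and missing peptides, possibly at the very site he wants.

He should make three fresh samples: no heparin, 5:1 and 2:1 protein to chains. Multiplying protein concentration in µM by chain mass in kDa, then dividing by 1000 times the ratio, gives heparin in mg/mL. For 5:1, that is 30 × 18 / 5000, or 0.108 mg/mL. For 2:1, it is 0.27 mg/mL. Because salt weakens binding, he should look for a size-exclusion shift in his actual labeling buffer.

His schedule also starts too late. With heparin scarce, the footprint may show only briefly, so he needs a point at or below 30 seconds.

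Next comes a trial of all three samples in deuterium, since an undeuterated map cannot expose blanket protection. He should compare peptide recovery, uptake and envelope shapes, inspecting split envelopes for mixed populations before averaging. Widespread protection or peptide loss calls for less heparin, while no response calls for small increases. The lowest dose giving a repeatable, local footprint with good coverage is the one to keep.

The best candidates will appear at that dose, deepen with more and coincide with positive surface charge. Regions appearing only at higher doses, or in neutral or disordered stretches, may be protected indirectly. Silent regions are not ruled out, and important sites need mutagenesis.

Support for 5:1 is thin and findings differ among groups, so he should let his own titration settle the ratio.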